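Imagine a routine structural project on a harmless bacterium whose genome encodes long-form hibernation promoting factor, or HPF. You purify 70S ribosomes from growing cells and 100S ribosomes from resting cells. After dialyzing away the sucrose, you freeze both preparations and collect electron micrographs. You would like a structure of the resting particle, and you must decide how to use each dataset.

Look for 100S dimers in both datasets, and never assume the 70S one is a dimer-free control. Long HPF comes as a pair, so a ribosome carrying it has a free binding domain that probably catches another ribosome after fractionation. Trusting the tube's label could waste many good particles. Mark pairs by hand, confirm a consistent 30S–30S contact, and pool them with the other dimers if they classify together. For a negative control, delete HPF. Support for this behavior is limited, so count the pairs in your own preparation.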